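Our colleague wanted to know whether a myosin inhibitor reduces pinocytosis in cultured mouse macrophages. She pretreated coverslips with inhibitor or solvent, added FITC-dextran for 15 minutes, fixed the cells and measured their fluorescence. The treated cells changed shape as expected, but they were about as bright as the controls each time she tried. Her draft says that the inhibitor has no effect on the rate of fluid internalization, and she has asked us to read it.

The result supports only the statement that net accumulation at 15 minutes is unchanged. Cells can return swallowed fluid to the medium within minutes, and a compound that slows both intake and release can leave the total looking normal. Neither repetition nor the change in shape rules this out.

Latrunculin A behaves this way in fly S2R+ cells, which shed roughly 40% of internalized dextran in 5 minutes. It removes over half of the uptake at 1 minute, yet longer incubations conceal the loss. That precedent is narrow, and cytoskeletal drugs differ, so she must establish the behavior of her own macrophages.

Her priority should be a 1-minute exposure to 1–2 mg/mL dextran, with each coverslip timed on its own. Faint images call for better detection or more dextran, since extra time would bring the ambiguity back. Alongside it she should run 3-, 5- and 10-minute exposures, arranging pretreatment so that all coverslips spend 30 minutes in inhibitor by the end.

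She also needs a release experiment. She should fill untreated macrophages with dextran for about 2 hours, rinse them, and move them to unlabeled medium containing inhibitor or solvent. Closely spaced samples over the first 5 minutes will give the fraction retained. In both experiments, 30 mM ammonium chloride after fixation will stop acidic endosomes from dimming FITC and imitating release.

The initial fraction lost per minute estimates k, and her shortest exposure should be below 0.2/k minutes. Because prolonged loading can understate rapid recycling, she should also confirm that control brightness rises roughly linearly around that time.

Finally, she should graph treated divided by control against exposure time. A ratio that starts low and recovers, with slower release, shows inhibition of both entry and exit. If the earliest ratio is near one and release is unchanged, her sentence can stand.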